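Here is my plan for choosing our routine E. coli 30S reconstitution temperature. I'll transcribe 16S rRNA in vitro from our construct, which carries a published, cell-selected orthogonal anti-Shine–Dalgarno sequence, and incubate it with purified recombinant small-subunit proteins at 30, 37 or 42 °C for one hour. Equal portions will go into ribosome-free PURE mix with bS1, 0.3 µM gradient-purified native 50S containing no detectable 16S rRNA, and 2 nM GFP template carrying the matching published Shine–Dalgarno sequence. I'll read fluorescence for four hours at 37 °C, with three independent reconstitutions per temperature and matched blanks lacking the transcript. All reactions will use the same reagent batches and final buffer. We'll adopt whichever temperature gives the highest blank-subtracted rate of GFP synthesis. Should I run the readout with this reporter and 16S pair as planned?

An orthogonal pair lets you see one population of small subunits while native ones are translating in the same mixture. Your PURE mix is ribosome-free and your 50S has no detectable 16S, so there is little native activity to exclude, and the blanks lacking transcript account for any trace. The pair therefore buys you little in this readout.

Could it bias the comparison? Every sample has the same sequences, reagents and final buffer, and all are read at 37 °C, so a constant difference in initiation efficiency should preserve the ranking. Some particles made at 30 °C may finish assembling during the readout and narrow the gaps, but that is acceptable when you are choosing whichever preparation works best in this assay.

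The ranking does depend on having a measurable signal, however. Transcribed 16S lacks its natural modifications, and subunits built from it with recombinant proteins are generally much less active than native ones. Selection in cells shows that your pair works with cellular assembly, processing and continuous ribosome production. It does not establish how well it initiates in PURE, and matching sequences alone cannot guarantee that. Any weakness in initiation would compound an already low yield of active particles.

Is there anything in your mix that points to such a weakness? The reporter carries the published partner of your anti-Shine–Dalgarno sequence, so the two are already known to support initiation together. PURE supplies the initiation factors and initiator tRNA, you are adding bS1, and no other message competes for the subunits. I see nothing missing that this pair would need. A modest yield is also easier to measure here, because GFP accumulates for four hours with essentially no native 30S to raise the background. Even a reporter that wild-type subunits could read would have almost none available to read it.

Your design will show whether the signal is sufficient. Too little activity would leave the curves on the matched blanks, and the three independent reconstitutions will tell you whether a lead exceeds the scatter between preparations. Changing the sequences would cost two new constructs without restoring the missing rRNA modifications.

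Yes, run the readout with this reporter and 16S pair as planned, and adopt the temperature with the highest blank-subtracted rate of GFP synthesis.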